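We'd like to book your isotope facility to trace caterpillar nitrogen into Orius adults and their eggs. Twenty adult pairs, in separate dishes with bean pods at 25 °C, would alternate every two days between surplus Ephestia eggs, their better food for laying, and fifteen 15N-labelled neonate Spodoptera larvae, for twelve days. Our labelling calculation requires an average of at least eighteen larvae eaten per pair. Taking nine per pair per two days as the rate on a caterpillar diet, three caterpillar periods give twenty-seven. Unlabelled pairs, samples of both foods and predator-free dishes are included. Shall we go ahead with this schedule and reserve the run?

Three periods at nine larvae give twenty-seven, and the requirement of eighteen is met as long as pairs average six per period. The margin is therefore one third. However, nine is the rate for predators living on caterpillars, while these predators will meet caterpillars after two days of surplus Ephestia eggs.

Several other differences are already covered. Predator-free dishes account for larvae that die without being attacked, and unlabelled pairs and food samples establish the isotope baselines. Fifteen larvae per period exceeds the expected consumption, so supply should not be limiting. None of these provisions shows that the feeding rate carries over between diets.

A pair kept on caterpillars must meet all its needs from prey that wriggle and defend themselves. An alternating pair arrives well fed, carries reserves from a better food and gets that food back two days later. It may attack fewer larvae and drain each less completely. Greater egg production could sustain appetite, and hunger will return during each period, so a shortfall is a risk and not a certainty. Its plausible size matters, though. Losing the first day of each period would give about 13.5 larvae in total. Even if the first period came before any Ephestia and yielded all nine, two halved periods would bring the total only to eighteen, with nothing to spare. The isotope measurement would reflect any shortfall directly as weaker enrichment in adults and eggs.

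Dropping Ephestia would probably raise caterpillar intake, but could cost the eggs needed for analysis. Measuring intake under alternation is cheap by comparison and needs no label.

Hold the booking while about ten pairs go through the exact twelve-day schedule with unlabelled larvae, counting those consumed against predator-free losses. If the mean clears eighteen by more than its sampling uncertainty, reserve the run with the schedule unchanged. If it does not, use the measured rate to add enough caterpillar periods, recalculating the requirement for the longer feeding time, and book for that schedule.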